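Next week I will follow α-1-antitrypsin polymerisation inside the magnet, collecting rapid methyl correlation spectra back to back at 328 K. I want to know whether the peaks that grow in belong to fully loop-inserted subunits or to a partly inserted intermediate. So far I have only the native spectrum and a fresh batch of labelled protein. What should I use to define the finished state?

Define it with monomer cut at P1–P1′ by chymotrypsin. The convenient Glu-C digest gives a strand four residues shorter, offsetting methyls at the foot of sheet A by up to about 0.3 ppm, so fully inserted subunits would seem never to reach your endpoint.

Set aside ample protein, as covalent complex will consume much of it. Treat it overnight at 37 °C with bovine chymotrypsin, keeping antitrypsin in 1.5-fold molar excess. Quench, purify the free cleaved species by anion exchange, and record it at 328 K in your kinetics buffer.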